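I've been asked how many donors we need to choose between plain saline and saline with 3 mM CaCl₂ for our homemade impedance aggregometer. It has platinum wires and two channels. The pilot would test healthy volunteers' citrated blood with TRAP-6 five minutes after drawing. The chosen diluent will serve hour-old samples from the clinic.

Before counting donors, I notice that both contenders get just one test condition. That favours whichever happens to suit it, however often I replicate. Recorded and simulated grid cells likewise swap ranks for clarity of activity pattern when the rule for selecting time points changes.

My single condition is sample age, and I could confidently reject the diluent the clinic needs.

On multiple electrode analysers, calcium helps rested blood but gives about 30% less at five minutes than at thirty, while saline is already at full response and appears better. Nobody knows why, and for our instrument it's only a suspicion. I'll run both diluents on several donors' split samples at five, thirty and sixty minutes, then size the study from the paired differences at sixty.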